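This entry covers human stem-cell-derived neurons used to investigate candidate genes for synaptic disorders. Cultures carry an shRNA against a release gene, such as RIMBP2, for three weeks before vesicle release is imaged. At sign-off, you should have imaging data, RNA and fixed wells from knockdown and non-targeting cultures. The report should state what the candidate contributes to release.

1. Include UNC13A, RIMS1 and CACNA1A as primary qPCR readouts, because target and off-target checks cannot establish that only one gene changed.
2. Compare independent differentiations using stable references. Fly Rbp knockdown can deplete Unc-13 nearly as much as direct silencing, but human neurons need their own test.
3. Record a partner as preserved only if its confidence interval excludes meaningful loss, since noise can hide a halving.
4. Check decreases by synaptic staining and report a combined perturbation, because the missing partner could contribute to the defect.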